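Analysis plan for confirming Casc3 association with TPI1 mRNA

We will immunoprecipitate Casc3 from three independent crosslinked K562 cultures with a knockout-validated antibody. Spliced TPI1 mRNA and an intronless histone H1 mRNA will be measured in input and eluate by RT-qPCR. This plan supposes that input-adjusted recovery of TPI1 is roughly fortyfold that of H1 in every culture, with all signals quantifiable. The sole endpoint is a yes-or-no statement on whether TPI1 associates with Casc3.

A hurried verdict that the histone reference invalidates this comparison would mistake the direction of the error. Intronless human RNAs, histone messages included, do crosslink to Casc3 as a class above control levels. This matters when a target lies close to the reference, or when the size of its enrichment over background is the endpoint. Because outcomes are inconsistent across laboratories, analyses of those kinds should verify their reference against a matched control IP.

Here the question is only whether association occurs, and the target is taken to be far above the reference. If H1 is enriched k-fold, the comparison understates TPI1 enrichment about k-fold. An unbound H1 leaves the enrichment at about fortyfold, and a bound H1 implies a larger figure. Both give the same answer, so the conventional analysis applies.

1. We will confirm that both primer pairs amplify at close to 100% efficiency, and that reactions without reverse transcriptase show no meaningful DNA signal.

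2. We will average technical replicates, treating each culture as one independent observation.

3. For each RNA, we will compute percent input as 100 × f × 2^(Cq_input − Cq_IP), with f defined as input volume relative to the lysate volume in the IP.

4. Within each culture, we will divide TPI1 percent input by H1 percent input.

5. We will calculate the mean and 95% confidence interval of the three log2 ratios, convert them back to fold values, and tabulate the underlying recoveries.

6. We will label the result as enrichment relative to H1, without describing H1 as unbound.

If the ratios are as supposed and the interval lies well above one, we will retain the histone reference and conclude that TPI1 mRNA associates with Casc3.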